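On a quick reading, I would have taken a well-fitted saturation curve for the antibiotic-destroying enzyme KPC-2 as proof of a sound assay. But ordinary phosphate buffer competes with its substrate, probably by sitting in the binding pocket. The enzyme looks less efficient than it is, and the curve stays perfectly shaped.

My other reading was on staining plant cell walls. Some antibodies label poorly after high-salt washes, probably because salt weakens their binding, and one could wrongly decide that the tissue lacks their target. In both cases, a property of the solution gets credited to the specimen.

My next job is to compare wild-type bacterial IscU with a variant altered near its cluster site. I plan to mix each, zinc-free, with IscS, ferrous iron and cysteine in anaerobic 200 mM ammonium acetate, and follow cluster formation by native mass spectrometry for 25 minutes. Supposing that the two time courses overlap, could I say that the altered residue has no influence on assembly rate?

I have a bulk ingredient too, identical in both reactions, and sheer numbers can make a poor binder an effective inhibitor. Acetate is my phosphate, and clean spectra would be my reassuring curve fit. If IscS delivers sulfur slowly, both scaffolds may simply be waiting for it. As with the antibodies, I could report an absence, here of any difference, that came from the liquid.

So I couldn't say it. Ammonium acetate inhibits IscS-driven assembly, though competition, established for phosphate, is only a suggestion here. My replacement must also be volatile, and the one known to work is 200 mM ammonium formate at pH 8.0. I'll exchange the enzyme and both scaffolds into that. Because formate still costs some activity, I'll first record anaerobic traces at 456 nm in it and in 50 mM Tris, 150 mM NaCl, pH 8.0. I'll believe overlapping mass spectrometry curves only if the two scaffolds also match optically in both buffers.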